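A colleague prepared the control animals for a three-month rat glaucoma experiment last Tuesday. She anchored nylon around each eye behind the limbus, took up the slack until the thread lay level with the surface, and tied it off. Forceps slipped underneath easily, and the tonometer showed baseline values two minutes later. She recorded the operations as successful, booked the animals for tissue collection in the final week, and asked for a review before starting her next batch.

Laying the thread flat and checking pressure once is the natural approach, but loops that pass both of her checks can still cause lasting hypertension by weeks three to five. Her controls could lose ganglion cells and mask the disease effect. She should redo them very loosely, confirming that open gaps remain over the conjunctiva after the final throw. She should then take weekly awake pressures until collection, having decided now what qualifies as a control. Requiring at least four readings in five below 20 mmHg is reasonable if her baselines support it.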